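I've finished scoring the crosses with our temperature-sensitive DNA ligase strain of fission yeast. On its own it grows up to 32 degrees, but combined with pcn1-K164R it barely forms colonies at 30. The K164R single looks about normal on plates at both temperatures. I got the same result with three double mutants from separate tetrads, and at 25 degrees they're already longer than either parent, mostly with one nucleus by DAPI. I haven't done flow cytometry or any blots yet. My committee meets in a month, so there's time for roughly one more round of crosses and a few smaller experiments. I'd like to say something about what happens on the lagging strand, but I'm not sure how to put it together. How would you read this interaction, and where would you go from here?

Three independent doubles make the interaction convincing, and elongation with one nucleus suggests a checkpoint delay. Limiting ligase leaves nicks or gaps between Okazaki fragments, and cells may need PCNA ubiquitylation to tolerate them. But in fission yeast, K164R can also behave as a partly defective PCNA, which could compound the ligase defect regardless of ubiquitin. That may not hold in every background, so check it in yours.

Start these crosses now, at 25 degrees:

- Cross rhp18Δ, which removes K164 ubiquitylation, to your double, recovering ligase rhp18Δ and the triple. If rhp18Δ mimics K164R and the triple is no worse, ubiquitin is implicated.
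- Cross pli1Δ to the ligase strain to test SUMO. If neither deletion mimics K164R, suspect the substitution itself.
- Cross rad8Δ to the ligase strain to remove only polyubiquitylation. Sickness suggests template switching, while a healthy double suggests polyubiquitin is dispensable.

Meanwhile, compare wild type, both singles and the double:

- Spot fivefold dilutions at 25, 28, 30 and 32 degrees.
- Blot TCA extracts for PCNA at 25 and after three hours at 30, adding the ligase single at 36. Increased ubiquitylation in that single fits the tolerance model, though normal S phase also gives a signal.
- Measure length at septation, and check Chk1 phosphorylation if you can introduce a tagged allele in time.

Flow cytometry can wait, since unligated DNA can look fully replicated.

I'd tell the committee, "pcn1-K164R impairs growth when ligase is limiting, consistent with trouble completing or repairing the lagging strand. We're testing whether that reflects lost modification or a partly defective PCNA."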